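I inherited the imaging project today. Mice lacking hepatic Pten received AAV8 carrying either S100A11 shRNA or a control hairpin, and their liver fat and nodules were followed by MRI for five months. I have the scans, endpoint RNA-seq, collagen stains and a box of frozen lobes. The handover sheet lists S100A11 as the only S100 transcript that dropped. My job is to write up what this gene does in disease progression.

RNA-seq cannot settle specificity for me, because prolonged S100A11 silencing can lower S100A10 protein without changing its transcript. A quick transfection could miss that too. This may not happen in every model, so I will blot treated and control lobes with antibodies that distinguish the two proteins.

If S100A10 is down, it could account for some reduction in collagen while pushing nodule counts up and hiding protection. Reports on fat conflict, so I would need mice with only S100A10 silenced to learn the direction here. Meanwhile, my draft will credit the treatment.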